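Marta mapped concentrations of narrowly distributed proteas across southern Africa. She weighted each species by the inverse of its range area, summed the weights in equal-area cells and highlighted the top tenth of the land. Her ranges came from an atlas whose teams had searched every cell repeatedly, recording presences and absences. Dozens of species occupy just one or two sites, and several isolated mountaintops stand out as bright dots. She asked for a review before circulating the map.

The atlas records absences from repeated searches of every cell, including those around the bright mountaintops. A protea mapped on one summit has therefore been sought elsewhere, and its small range is a measurement.

Isolated dots deserve suspicion when a poorly collected group is mapped by drawing buffers around one or two specimens. Those areas usually understate the true ranges, and inverse weighting makes hotspots of collecting sites. In that situation, one would start from 1/(A + 60,000 km²), with A the range area, and adjust the constant until the specks faded while documented centers remained.

Marta's ranges did not arise that way. Such a constant would give nearly the same weight to a species occupying 100 km² and one occupying 5,000 km², hiding a real fiftyfold difference that her map is meant to show.

Her use of 1/A is appropriate, and the mountaintops can be read as concentrations of narrow endemics. She should circulate the map as it stands, with the cell size and cutoff in the caption.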